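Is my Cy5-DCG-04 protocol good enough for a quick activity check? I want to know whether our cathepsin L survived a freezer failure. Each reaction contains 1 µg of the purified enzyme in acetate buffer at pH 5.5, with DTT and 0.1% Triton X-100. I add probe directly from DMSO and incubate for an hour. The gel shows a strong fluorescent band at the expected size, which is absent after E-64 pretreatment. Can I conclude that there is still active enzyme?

Yes, and you can keep your protocol. The probe's ethyl ester causes trouble in crude detergent extracts, where labelling of other proteins can swamp scarce proteases. That is when it helps to hydrolyse it to the free acid with dilute NaOH first. Your tube contains plenty of purified enzyme, so there is no crowd of unrelated proteins to obscure it, and competition by E-64 supports active-site labelling. Carry on using the DMSO stock directly. To estimate how much activity survived, compare it with an unaffected aliquot under nonsaturating labelling conditions.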